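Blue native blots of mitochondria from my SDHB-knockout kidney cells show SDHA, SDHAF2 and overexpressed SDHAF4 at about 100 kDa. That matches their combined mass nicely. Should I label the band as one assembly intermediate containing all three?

Not yet. Disordered SDHAF4 can slow its complexes to around 150 kDa and independently form oligomers near 100 kDa, so the sum can mislead.

Beside your sample, run each purified protein alone, plus SDHA–SDHAF2, SDHA–SDHAF4 and the ternary complex, kept at 4 °C. Blot whole lanes for all three. If the SDHAF4-containing complexes run near 150 kDa, your band is probably SDHA–SDHAF2, perhaps with free SDHA, alongside separate SDHAF4 oligomers. Label that as inferred. Published positions conflict, so verify them on your own gel.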